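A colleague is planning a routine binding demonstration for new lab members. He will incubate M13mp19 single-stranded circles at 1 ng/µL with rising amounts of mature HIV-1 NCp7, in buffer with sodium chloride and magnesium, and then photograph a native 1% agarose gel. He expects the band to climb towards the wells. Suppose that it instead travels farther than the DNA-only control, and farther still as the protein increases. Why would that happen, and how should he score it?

The band would travel farther because NCp7 compacts each loose DNA coil into a particle that passes through agarose more readily, despite the added protein. Mobility increases until saturation, near one protein per 8–10 nucleotides. This is the expected result for his materials, and watching only for a climbing band would overlook it.

The main revision is therefore to teach the leading band as the shift. His DNA supplies about 3 µM nucleotides, so the series should pass through 0.3–0.4 µM protein. He should incubate all samples, including the DNA-only control, for 30 minutes at 37 °C in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. Incubating on ice would delay compaction.

Material that trails or stays in the wells comes from a slower process in which compact particles aggregate. Excess protein, low salt, low magnesium and linear strands all encourage it. If lanes smear, he should note that separately, dilute protein and DNA together at one per 10 nucleotides, and score the leading band on the repeat gel.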